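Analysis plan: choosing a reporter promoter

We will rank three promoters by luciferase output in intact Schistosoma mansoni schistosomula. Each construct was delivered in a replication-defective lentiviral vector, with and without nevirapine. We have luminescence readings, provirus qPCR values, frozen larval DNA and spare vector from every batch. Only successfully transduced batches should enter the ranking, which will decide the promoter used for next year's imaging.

Eligibility will not depend on nevirapine. Intact schistosomula can give roughly equal treated and untreated provirus signals despite integration, even though this drug needs no activation. Requiring a drop could therefore discard the best promoter.

We will instead expose fresh larvae to each DNase-treated stock, either active or heated at 65°C for two hours, at matched doses. A batch qualifies if heating brings its signal near background and sequencing shows the long terminal repeat's terminal CA directly joining host DNA. Only then will we rank luminescence. Evidence for drug insensitivity is limited, so we will report the nevirapine values as exploratory.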